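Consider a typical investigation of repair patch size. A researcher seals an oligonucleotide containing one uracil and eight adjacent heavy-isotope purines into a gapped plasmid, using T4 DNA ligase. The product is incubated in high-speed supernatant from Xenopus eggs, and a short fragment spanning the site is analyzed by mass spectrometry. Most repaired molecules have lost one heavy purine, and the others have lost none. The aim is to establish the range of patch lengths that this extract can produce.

The range cannot be established from this substrate alone, because a plasmid closed by ligase is relaxed. In egg extract, expect relaxed DNA to give almost no patches above two nucleotides, while such patches can form well over half the products on negatively supercoiled DNA. Endogenous topoisomerases do not make the starting state irrelevant. Since incision releases supercoils, topology may influence earlier protein assembly, although this is unproven.

**Design.** Prepare several downstream sequences, because low GC content can allow long patches even on relaxed circles. Place ¹³C/¹⁵N labels in the lesion strand, which avoids dilution by endogenous nucleotides. Label the 5′ and 3′ flanks in separate constructs. Egg extract usually removes a nucleotide or two upstream, so downstream labels alone exaggerate single-nucleotide repair.

**Supercoiling.** This is the decisive step. Following ligation and exonuclease cleanup, treat half the DNA with gyrase and ATP for about three hours at 37°C. Carry the other half through a mock reaction. Phenol-extract and precipitate each, and confirm the difference on an intercalator-free or chloroquine gel. An ethidium gel demonstrates closure but distinguishes these forms poorly.

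**Repair.** Incubate the two forms in parallel, beginning near 150 nM plasmid and 1.5 µg/µl extract protein. Keep the lesion intact, as prior incision shifts repair toward one-nucleotide patches. Verify completion with a time course of about an hour, and include a second extract concentration.

**Analysis.** Excise the labeled fragment and use negative-ion electrospray, taking mass = charge × (m/z + 1.008). Allow +14 Da for conversion of U to T and about −15 Da per labeled purine replaced. Express each peak height as a fraction of all repair products, treating total label loss as a minimum length.

**Reporting.** State the topology, sequence and extract concentration for each distribution. These expectations rest on little evidence, and neither form is known to represent chromatin better, so compare both in every new system.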